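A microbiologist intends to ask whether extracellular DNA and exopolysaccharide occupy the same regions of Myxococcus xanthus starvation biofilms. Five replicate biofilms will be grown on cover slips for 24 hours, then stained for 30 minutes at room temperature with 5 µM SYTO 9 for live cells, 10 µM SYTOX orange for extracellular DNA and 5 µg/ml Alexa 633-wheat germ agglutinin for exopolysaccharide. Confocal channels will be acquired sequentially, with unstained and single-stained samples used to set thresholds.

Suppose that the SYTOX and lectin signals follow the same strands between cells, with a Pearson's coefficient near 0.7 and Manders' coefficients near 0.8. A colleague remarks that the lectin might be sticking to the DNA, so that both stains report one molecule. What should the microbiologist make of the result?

The microbiologist should conclude that extracellular DNA and exopolysaccharide largely occupy the same strands, at confocal resolution.

For the colleague's explanation to hold, the lectin would have to bind DNA about as well as it binds the matrix sugars. Wheat germ agglutinin recognises N-acetylglucosamine and sialic acid, neither of which occurs in DNA, and weak nonspecific sticking at 5 µg/ml is unlikely to dominate in a polysaccharide-rich matrix. Sequential acquisition and single-stained controls address bleed-through, and strands between cells are not readily explained by dead cell bodies. A Pearson's coefficient near 0.7 means the intensities vary together, while the Manders' values put about 80% of each signal in regions containing the other.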